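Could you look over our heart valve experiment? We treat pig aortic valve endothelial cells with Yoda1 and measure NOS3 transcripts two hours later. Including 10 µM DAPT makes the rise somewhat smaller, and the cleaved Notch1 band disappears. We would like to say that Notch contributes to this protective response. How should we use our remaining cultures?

Spend them first on calcium recordings. DAPT can take around 30% off the calcium response to Yoda1, which could shrink your NOS3 rise without Notch being involved. The missing band doesn't exclude that. Support for this figure is limited, and pig valve cells may differ.

Load 2 µM fura-2-AM for an hour, wash for 30 minutes and record 60 seconds before adding Yoda1. Keep your usual inhibitor schedule. Take the area of the 340/380 trace above baseline over a fixed interval covering the sustained phase, and remove the corresponding no-agonist area. The fraction lost is 1 − (area with inhibitor / area with vehicle).

Next, repeat the calcium, blot and qPCR with 5 µM GI254023X. This ADAM10 inhibitor should stop cleavage without noticeably disturbing entry. If it does so and NOS3 induction falls, you have support for the pathway, and NOTCH1 knockdown, with its own calcium check, can identify the receptor. If induction survives, suspect that DAPT weakened the stimulus. For now, report the decrease and say that reduced calcium entry could explain it.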